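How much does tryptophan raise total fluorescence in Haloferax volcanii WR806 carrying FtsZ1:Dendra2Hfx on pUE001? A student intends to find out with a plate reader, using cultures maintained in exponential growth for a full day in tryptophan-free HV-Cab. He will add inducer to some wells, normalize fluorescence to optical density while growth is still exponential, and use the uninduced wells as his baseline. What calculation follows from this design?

Each reading sums light from medium and cells. Subtracting medium blanks from fluorescence F and optical density OD, then dividing, gives signal per unit of biomass. Hence:

Increase = (F/OD) induced − (F/OD) uninduced.

Uninduced cells need extra care when imaged from stationary phase, because they contain dim FtsZ1 spots that take up to 12 hours of regrowth to clear. His cultures have been growing exponentially for a day, and such uninduced pUE001 cultures have bulk fluorescence close to that of plasmid-free cells. He should subtract the uninduced wells as intended.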